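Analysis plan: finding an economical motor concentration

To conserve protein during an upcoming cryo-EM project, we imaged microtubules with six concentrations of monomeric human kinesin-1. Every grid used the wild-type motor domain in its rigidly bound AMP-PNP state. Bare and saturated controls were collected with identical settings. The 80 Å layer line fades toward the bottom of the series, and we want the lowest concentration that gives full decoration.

The 80 Å line arises because motors repeat once per tubulin dimer, and it strengthens with both their number and their order. It understates coverage when a mutation or nucleotide lets attached heads wobble. This series uses one rigid wild-type state throughout, so fading indicates fewer motors and the usual analysis applies.

We will sum power spectra from equal numbers of comparable segments and measure the line against both controls, treating intensity as roughly proportional to occupancy squared. We will adopt the lowest concentration that reaches the saturated plateau.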